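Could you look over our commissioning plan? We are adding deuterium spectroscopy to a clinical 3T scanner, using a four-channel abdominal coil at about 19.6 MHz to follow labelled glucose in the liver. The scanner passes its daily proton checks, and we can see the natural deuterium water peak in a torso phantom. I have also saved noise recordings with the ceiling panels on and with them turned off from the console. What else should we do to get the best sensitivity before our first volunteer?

The most useful addition is a recording with the magnet room lighting isolated at its circuit breaker. A console command can extinguish the panels while their power supplies keep running. Any interference from those supplies would be in both of your recordings, so comparing them cannot expose it. Your proton checks sample a different frequency.

Here is how I would proceed.

1. Have facilities trace and label the breaker, which may be in your technical room. Get approval for operators to use it, and verify that it leaves the oxygen monitor, ventilation, intercom and emergency lights working.
2. Put the torso phantom in the coil, shut the RF door and disable transmission. Hold receiver gain and bandwidth constant.
3. Collect deuterium noise with the panels on, off from the console and off at the breaker. Cycle through these several times so that drift cannot mislead you.
4. Look at the standard deviation and spectrum of all four channels, and at their covariance.
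5. Calculate R = SD(state)/SD(breaker off). The fraction of SNR retained is 1/R, and recovering the loss takes R² times as long. An R of 1.4, for example, would roughly double your averaging.

Unless the console setting proves just as quiet, make isolation part of every examination. Position the volunteer, explain that it will be dark, shut the door and turn off the breaker, even if the panels are already out. Make sure you can still monitor them. Compare a quick noise scan with a breaker-off reference at similar loading, and inspect the door seal and other powered devices if it is high. Keep the circuit off until acquisition ends, then restore it before unloading. Run prescans and calibration phantoms in the same state, since phantom coil weights assume similar noise covariance.

This advice comes from a single 7T site, so only your own measurements can establish the benefit at 3T. Repeat them whenever the lighting is modified.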